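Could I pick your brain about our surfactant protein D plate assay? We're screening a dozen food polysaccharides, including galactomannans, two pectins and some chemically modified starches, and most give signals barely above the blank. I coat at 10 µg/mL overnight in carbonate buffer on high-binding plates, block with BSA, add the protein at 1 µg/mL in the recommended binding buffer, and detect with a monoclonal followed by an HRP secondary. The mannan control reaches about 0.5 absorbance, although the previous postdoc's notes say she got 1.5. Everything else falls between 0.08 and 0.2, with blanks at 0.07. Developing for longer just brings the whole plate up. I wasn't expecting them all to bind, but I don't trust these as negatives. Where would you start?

I'd start by switching to competition, because many polysaccharides stick poorly to high-binding plastic, so your negatives may just be empty wells. First, though, recover the mannan signal, since that threefold drop suggests a second problem.

Check calcium first. Use TBS at pH 7.4 with 5 mM CaCl2 and 0.05% Tween for binding, washes and both antibody steps, since bound SP-D can come off without it. Avoid phosphate, which precipitates calcium. Next suspect the SP-D, as freeze-thawing and lot differences in oligomerization affect binding, and then the mannan lot or detection reagents.

On one plate, compare old and fresh SP-D at 0.1 to 3 µg/mL, with and without calcium in the washes, on mannan coated at 10 and 100 µg/mL. Include 10 mM EDTA and 100 mM maltose controls, which should both suppress binding. Also coat some SP-D directly, since a weak signal there points to detection.

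Then preincubate a subsaturating SP-D concentration with each polysaccharide at 1 to 1,000 µg/mL for 30 minutes and transfer to mannan wells, using soluble mannan as the positive control. Heat the starches to dissolve them, and watch for pectins gelling or taking up calcium at the top doses. Free glucose or maltose also inhibits, so dialyze the samples.

If you need direct binding, biotinylate the polysaccharides lightly and capture them on streptavidin plates.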